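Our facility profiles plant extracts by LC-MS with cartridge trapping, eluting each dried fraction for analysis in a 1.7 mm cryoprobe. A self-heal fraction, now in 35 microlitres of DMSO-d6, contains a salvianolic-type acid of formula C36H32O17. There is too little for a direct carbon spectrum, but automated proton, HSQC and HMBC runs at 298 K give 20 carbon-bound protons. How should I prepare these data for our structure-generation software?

Establish that the peak list is complete before you submit it. In this family, aromatic and oxymethine resonances can become too broad to see in DMSO-d6 while everything else looks excellent, even on a cryoprobe. Their HSQC peaks can vanish with them. The software may then place the spare hydrogens on oxygen and offer only over-substituted rings.

Begin by integrating the proton spectrum manually against a sharp one-proton resonance. Subtract the 20 C–H protons and any exchangeable protons you can actually identify from 32, and treat the remainder as unassigned. Inspect the splittings too, since an aromatic doublet of doublets of roughly 8 and 2 Hz needs both an ortho and a meta partner. If everything balances, you can submit now. Symmetry would be worth considering if both proton and carbon counts were near half the formula values.

Otherwise, the most useful thing you can do is add D2O to that very tube and repeat the count. A few microlitres is the usual starting amount, but with your small volume I would begin below one microlitre and add more gradually. OH and COOH peaks will go away. Search by eye for peaks that arrive, because automatic picking can skip broad singlets.

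If carbons or correlations are still lacking, repeat HSQC and HMBC at about 328 K, provided your probe and tube seal allow it. The cross-peaks will supply carbon shifts without a direct carbon experiment. Should broadening continue, trap another portion for methanol-d4 or acetone-d6 and use the fullest data set. The supporting evidence covers only a few related acids, so judge the conditions by your own hydrogen balance.

Only then enter the proton counts and HMBC connections. Add NOESY if an ether linkage lacks correlations, paying attention to any recovered protons. Accept a candidate only if it explains every atom and every coupling.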